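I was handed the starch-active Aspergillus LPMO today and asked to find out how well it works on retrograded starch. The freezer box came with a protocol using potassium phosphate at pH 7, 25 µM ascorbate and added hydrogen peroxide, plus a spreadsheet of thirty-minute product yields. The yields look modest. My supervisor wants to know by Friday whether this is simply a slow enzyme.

I can't call it slow yet. Phosphate can make copper reduction roughly ten times slower in some LPMOs and speed their inactivation. Each reduction supports many cleavages, but scarce ascorbate and poorly accessible starch could make re-reduction limiting. That is an inference, so I'll test it in phosphate and MOPS at matched pH and temperature. Early slopes will give me speed. Adding fresh enzyme to stalled reactions with peroxide left will reveal inactivation if they restart. For reduction, I'll lower ascorbate stepwise from 800 to 25 µM and watch for a widening buffer gap.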